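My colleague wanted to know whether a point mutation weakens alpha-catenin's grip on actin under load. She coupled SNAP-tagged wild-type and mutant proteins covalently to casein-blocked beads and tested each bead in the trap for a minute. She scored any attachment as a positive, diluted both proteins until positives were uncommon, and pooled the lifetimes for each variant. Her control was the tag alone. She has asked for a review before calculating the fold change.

The comparison needs evidence that the protein stayed on the beads. Even with covalent chemistry and good blocking, a bead can bind once and never again, probably because load removes a molecule adsorbed to the casein. The tag alone cannot bind actin, so her control would miss this.

Such beads inflate the positive count, and their lifetimes may be short because either the bond or the anchor can fail. They contribute little when real beads give dozens of events each, but her brief recordings offer no such protection. A mutant that adsorbs more readily could therefore look weaker. She should proceed as follows.

1. For each variant, prepare mock beads lacking only the SNAP ligand. Block them, add the full fusion, wash and assay identically. Include protein-free beads too. Evidence for the artifact is qualitative and comes from one protein, so her own controls must settle its extent.

2. Require two or more separate loaded events for a positive. If mocks qualify, wash better or demand more events. List one-time binders separately, retaining them in the denominator and dropping their lifetimes.

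3. Measure the event rate k on repeat binders and choose a search time T that makes the miss probability, exp(−kT)(1 + kT), small. Setting T = 6/k misses under 2%. Maintain filament contact throughout.

4. Dilute to a positive fraction f near 0.1. With λ = −ln(1 − f), the expected share of positives carrying several molecules is 1 − λexp(−λ)/f, about 5%. Recalculate with one-time binders included as a conservative check.

5. Record tens of events per bead, and use lifetimes only from beads that always release in one step. Multistep beads remain positives. Compare their share with the prediction, which it may considerably exceed.

6. Confirm that mocks almost never qualify, that positives increase with concentration, and that beads of each variant agree in lifetime.

She can then calculate the fold change at matched forces.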